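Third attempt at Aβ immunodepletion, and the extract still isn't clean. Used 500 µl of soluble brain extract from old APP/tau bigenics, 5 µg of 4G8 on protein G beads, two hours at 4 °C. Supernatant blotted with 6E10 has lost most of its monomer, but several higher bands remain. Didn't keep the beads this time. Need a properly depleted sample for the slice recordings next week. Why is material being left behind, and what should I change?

The leftover bands may not be Aβ. Around 100 kDa, the likeliest is sAPPα, which carries the 6E10 epitope but lacks 4G8's. Bands at 50 and 25 kDa suggest mouse IgG. One near 55 kDa could be 6E10 cross-reacting with human tau, though that identity is unconfirmed. Real oligomers could also remain, because aggregation can mask the 4G8 epitope.

- First, blot your existing supernatant with secondary alone, an sAPPα-specific antibody and 82E1, which ignores sAPPα. For a 55 kDa band, try 6E10 on extract from a tau-only transgenic with at least as much tau. If these controls explain the bands, your depletion may already be adequate.
- For IgG, crosslink the antibody and finish with bare beads.
- For genuine Aβ, do three rounds with fresh beads, one overnight, adding 82E1. Using 6E10 would also remove sAPPα, which affects LTP.

Keep the beads, confirm depletion by ELISA after guanidine denaturation, and prepare an isotype mock depletion for the recordings. Use azide-free antibodies.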